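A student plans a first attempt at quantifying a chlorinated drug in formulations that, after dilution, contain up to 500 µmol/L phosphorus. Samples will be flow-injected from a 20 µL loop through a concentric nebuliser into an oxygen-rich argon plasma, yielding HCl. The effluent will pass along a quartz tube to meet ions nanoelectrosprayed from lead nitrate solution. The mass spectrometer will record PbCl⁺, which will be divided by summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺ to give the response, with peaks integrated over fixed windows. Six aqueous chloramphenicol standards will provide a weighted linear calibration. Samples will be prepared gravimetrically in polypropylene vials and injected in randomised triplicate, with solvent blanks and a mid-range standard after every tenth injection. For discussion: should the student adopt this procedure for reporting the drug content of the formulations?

Calibrating one chlorinated compound against another assumes that the plasma erases molecular differences. That seems reasonable to me, since both should break down and deliver their chlorine as HCl. The fixed loop, blanks and repeated standard should handle injection variation, carryover and drift. None of this, however, shows that a formulation behaves like clean aqueous chloramphenicol.

What else leaves the plasma? Phosphorus should emerge largely as phosphorus oxyacids, which meet the same limited supply of lead ions as the HCl. I would expect them to bind lead strongly, forming species such as PbH₂PO₄⁺. At up to 500 µmol/L, I cannot assume that they leave the ion population undisturbed.

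Dividing by the reagent ions might rescue this. If phosphorus removed the same fraction of every ion, the ratio would hold. But PbOH⁺, PbNO₂⁺ and PbNO₃⁺ need not react equally with either acid, and phosphoric acid could also displace HCl from PbCl⁺ already formed. The numerator and denominator could therefore change by different amounts, and I cannot confidently predict the size or direction of the bias. The check standards contain no phosphorus, so they could pass while the samples read wrongly.

I also notice that flow injection separates nothing. Any chloride salt, hydrochloride counterion or chlorinated excipient would count as drug. No such ingredient is stated, so that is a matter of knowing the composition rather than grounds for adding chromatography. Lead's several isotopes complicate the spectrum, but their pattern is predictable and the same for standards and samples.

I would not yet adopt the procedure for reporting content, because phosphorus-dependent bias is a credible risk that its controls would miss. My one precaution is to measure recovery of known chlorine additions in the diluted formulations, covering phosphorus levels up to 500 µmol/L. If recovery holds, the aqueous calibration can stand; otherwise, the student should quantify by standard addition. I am fairly sure this check is needed, though unsure how large the error will prove.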